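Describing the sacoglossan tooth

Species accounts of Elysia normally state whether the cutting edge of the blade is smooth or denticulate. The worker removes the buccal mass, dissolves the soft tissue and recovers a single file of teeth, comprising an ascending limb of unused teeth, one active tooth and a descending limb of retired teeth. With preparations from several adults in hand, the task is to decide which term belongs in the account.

Examine both limbs throughout by scanning electron microscopy. A representative tooth can mislead, because a retired tooth may bear denticles even when the active one has none. List every accessible, fully formed tooth by position as denticulate, smooth or unscorable, tilting the stage to confirm smooth edges. Report how many scorable teeth are denticulate in each limb. Use "smooth" only when neither limb shows denticles. Where both states occur, report both, and do not separate species on this character alone. The frequency of such mixtures is unknown, so repeat the survey in each adult.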